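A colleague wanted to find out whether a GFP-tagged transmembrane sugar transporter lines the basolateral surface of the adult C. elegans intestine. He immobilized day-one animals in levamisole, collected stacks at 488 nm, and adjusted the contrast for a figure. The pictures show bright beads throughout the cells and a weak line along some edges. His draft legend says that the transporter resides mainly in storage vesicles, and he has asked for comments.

The legend is premature, because those beads may be naturally fluorescent gut granules, which contrast adjustment cannot distinguish from GFP. He should rinse fresh adults without levamisole, give them seconds to a minute in 95°C water, and cool them quickly. No chemical fixative is needed. Granule fluorescence should almost vanish, whereas a transmembrane fusion usually keeps its signal and position. Because preservation is only lightly documented, he should check the edge labeling against live siblings and include untagged animals under both conditions, using unchanged settings. Beads that persist only in tagged worms would then merit investigation as vesicles.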